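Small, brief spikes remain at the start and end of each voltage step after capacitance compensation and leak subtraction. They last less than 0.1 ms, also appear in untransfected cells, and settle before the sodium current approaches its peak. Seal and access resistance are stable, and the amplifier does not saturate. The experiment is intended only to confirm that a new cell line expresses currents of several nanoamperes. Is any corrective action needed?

No corrective action is needed. These are ordinary residual capacitive transients, left over because compensation and leak subtraction are never perfect. They settle before the sodium peak and do not saturate the amplifier, so they will not affect confirmation of currents of several nanoamperes.

Start the peak search window just after the spike, about 0.15 to 0.2 ms into the step, so that the software cannot pick it by mistake, and carry on recording.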